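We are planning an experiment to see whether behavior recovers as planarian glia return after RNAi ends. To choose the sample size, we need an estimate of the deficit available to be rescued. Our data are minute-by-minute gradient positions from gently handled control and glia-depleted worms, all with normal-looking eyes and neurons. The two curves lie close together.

Start with what determines a position score, taking darker as higher. Let rested controls average B and rested knockdowns B − g. Your curves estimate only g, which can be tiny even when glia are badly depleted.

Sustained stimulation adds two terms: a shift h shared by both groups, and an extra loss L in depleted worms. The means become B + h and B − g + h − L. Therefore:

(knockdown after − knockdown before) − (control after − control before) = −L.

Resting data contain no information about L, however many worms you measure. To obtain it, record five minutes, shake both groups for 20 minutes at 50 to 100 rpm with an LED lamp 25 to 30 centimeters away, and promptly record again. Prevent warming and include worms that never reach darkness. A momentary stimulus may leave L near zero.

Estimate L and its variability, allowing for batches and repeated observations, and size the recovery experiment around that same challenge. Prior evidence is sparse, so confirm locally that controls tolerate it, and allow for a smaller L with incomplete depletion.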